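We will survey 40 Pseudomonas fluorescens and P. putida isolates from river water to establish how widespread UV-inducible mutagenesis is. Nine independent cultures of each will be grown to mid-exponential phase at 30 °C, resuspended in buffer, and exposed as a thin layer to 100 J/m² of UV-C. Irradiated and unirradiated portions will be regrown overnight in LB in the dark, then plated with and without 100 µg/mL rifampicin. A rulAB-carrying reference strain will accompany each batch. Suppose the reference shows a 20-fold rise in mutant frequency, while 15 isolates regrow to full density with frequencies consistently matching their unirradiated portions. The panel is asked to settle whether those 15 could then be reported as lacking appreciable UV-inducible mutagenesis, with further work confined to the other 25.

Your reading depends on the irradiated and unirradiated portions being comparable apart from UV-induced mutation, so I would look at what else happens to them. Photoreactivation could erase lesions, but you regrow in the dark. Shielding could spare cells, but a thin layer in buffer makes that unlikely, and the reference shows that the lamp and selection work. Induced mutations need time to be expressed, which overnight growth provides. Chance jackpots could obscure a rise, but nine independent cultures handle those well.

The portions also differ in how many living cells start the overnight culture, and you have not measured that. For these species 100 J/m² can be a heavily lethal dose, and river isolates may vary in survival by orders of magnitude. Suppose, purely for illustration, that you irradiate 10⁸ cells and one in 10,000 survives. Even a strongly induced frequency of one rifampicin-resistant mutant per million survivors would give only 0.01 mutants per culture, so all nine cultures would probably contain none. Those survivors could still reach full density overnight, accumulating spontaneous mutants on the way and finishing near the control frequency.

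Does anything in your result exclude this? Full density does not, since it conceals the size of the inoculum. Consistency does not either, because a severe bottleneck would remove the induced mutants from nearly every replicate. Nor does the reference, since rulAB promotes UV tolerance as well as mutagenesis, and its survival says little about theirs. Some of the 15 may well be true negatives, but you risk classing UV-sensitive isolates as nonmutable and underestimating the very prevalence you want to establish.

I am confident that these data would not support the report, although I cannot say how many of the 15 would change category. Keep them in the study as unresolved. Retest them over a lower dose series, with viable counts immediately before and after irradiation, and call an isolate negative only if it shows no rise at a dose that causes measurable killing yet leaves enough survivors, typically 10⁷ or more per culture, for induced mutants to be represented.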